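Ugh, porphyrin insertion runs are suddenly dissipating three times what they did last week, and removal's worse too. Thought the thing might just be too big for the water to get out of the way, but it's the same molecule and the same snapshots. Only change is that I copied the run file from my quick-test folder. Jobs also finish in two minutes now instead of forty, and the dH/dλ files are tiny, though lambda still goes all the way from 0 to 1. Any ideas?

Your quick-test file is almost certainly switching about twenty times faster. Two minutes instead of forty and tiny dH/dλ files suggest far fewer steps, and since lambda still covers the full range, each increment must be larger. The water has less time to respond, so both directions dissipate more. A threefold rise is plausible because dissipation needn't scale linearly with speed this far from equilibrium. The porphyrin's size can't explain a change since last week.

1. Diff the run file against last week's, or compare the parameters echoed in the logs if it was overwritten. Multiply the number of steps by the time step to get each switch duration.

2. Restore the whole production file, since the test version may also have different soft-core, cutoff or thermostat settings. If you rebuild it by hand, change the step count and lambda increment together. In GROMACS, for example, delta-lambda should be 1/nsteps, and negative when starting from lambda 1.

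3. Regenerate the run inputs and try five to ten switches each way from the same snapshots. The runtime should return to about forty minutes, and the works should fall within last week's range.

4. Rerun the affected batch. The snapshots are still good, so there is no need to re-equilibrate. Keep the short runs out of the production analysis, because a single BAR estimate assumes one protocol and its reverse.

If the work remains high with the duration restored, run your analysis on one of last week's dH/dλ files. Failure to reproduce the old value would point to the integration script, such as a hard-coded step count or output interval.

To catch this next time, have the submission script print the switch length in picoseconds and put it in the output folder's name.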